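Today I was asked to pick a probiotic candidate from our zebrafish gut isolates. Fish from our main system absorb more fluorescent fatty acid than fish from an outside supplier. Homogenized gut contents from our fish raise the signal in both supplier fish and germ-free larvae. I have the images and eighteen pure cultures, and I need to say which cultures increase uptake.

Germ-free larvae would be convenient, but what has the homogenate really proved? It shows that they respond to a community. A strain that works only with help could look inert in them, and equally inert in supplier fish whose residents cannot provide it. The likeliest place to find that help is in our own fish.

So I will try antibiotics on main-system fish until I find one that removes the extra uptake without harming them. Sequencing must show that it reduces the candidates and spares some other bacteria. The signal must also remain low in clean water through imaging day. Without that, I will fall back on mixtures in supplier fish, omitting one strain at a time.

After washout, I will add single cultures to separate, replicated tanks. Untreated and antibiotic-only siblings will receive vehicle. Each culture's score is its gain over antibiotic-only fish divided by the untreated fish's gain over them.

I am borrowing from limited mouse evidence, so I must work out doses afresh and see whether all eighteen together restore uptake.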